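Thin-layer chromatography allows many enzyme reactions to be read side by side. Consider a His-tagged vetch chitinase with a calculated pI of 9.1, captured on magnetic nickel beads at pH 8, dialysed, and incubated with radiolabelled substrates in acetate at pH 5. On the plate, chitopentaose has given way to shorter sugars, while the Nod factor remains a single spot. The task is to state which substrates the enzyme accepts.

Leave the Nod factor unclassified, because this treatment can conceal its cleavage while sparing activity on chitin. Extract again, cold, at pH 7.5. Immediately mix the eluate with an equal volume of glycerol and bring it to pH 7.0 with 500 mM sodium acetate, pH 4.0. Skip dialysis, letting strong dilution into the reaction lower the imidazole. Assay the fresh enzyme in 25 mM potassium phosphate, pH 7.0, beside an empty-vector control. Evidence is limited to one enzyme and the decisive change is unknown, so make all the changes together.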